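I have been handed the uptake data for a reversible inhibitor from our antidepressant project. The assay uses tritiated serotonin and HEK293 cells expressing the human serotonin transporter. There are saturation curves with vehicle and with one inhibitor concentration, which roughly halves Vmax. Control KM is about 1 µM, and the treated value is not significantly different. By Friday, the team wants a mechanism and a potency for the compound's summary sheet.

Before I write "noncompetitive", I need to know whether IC50 moves with serotonin. Inhibited uptake gives a small signal, so its KM interval can span fivefold and conceal a real decrease. There is also a reason to expect one. This transporter rests facing outward but piles up facing inward during transport, because the potassium-bound return is slowest. A compound favoring the inward state could be around three times more potent at high serotonin.

First, I will run full inhibition curves side by side at 0.05, 1 and 5 µM serotonin. This is the experiment that matters most. Uptake must stay linear, and preincubation must match the saturation assay.

Second, I will calculate R = IC50(low)/IC50(high) with its confidence interval. At these concentrations, competitive inhibition predicts about 0.2, pure noncompetitive 1, and uncompetitive about 20. Intermediate values suggest mixed binding.

Third, I will fit 1/IC50 = (1 − θ)/Kic + θ/Kiu, where θ = [S]/(KM + [S]). Kic and Kiu are apparent constants for the resting and saturated transporter. I would need a cycle model to turn them into state affinities.

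Fourth, I will revisit the saturation curves. With a fraction f of Vmax left, treated KM over control KM should be f + (1 − f)Kiu/Kic. An interval covering both that value and 1 decides nothing. If it excludes the prediction, I will examine equilibration and protocol differences.

Fifth, I will compare radioligand displacement in sodium and potassium. Potassium should weaken an outward-preferring compound and strengthen an uncompetitive one, while a mixed inhibitor may barely move.

Sixth, I will plot reciprocal radioligand binding against inhibitor at several serotonin concentrations. Parallel lines would mean mutually exclusive binding, which is possible even with uncompetitive transport inhibition.

The expected sizes rest on very few compounds, so I will trust my own curves. Until then, the sheet will say "apparently noncompetitive; IC50 may fall severalfold at high serotonin."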